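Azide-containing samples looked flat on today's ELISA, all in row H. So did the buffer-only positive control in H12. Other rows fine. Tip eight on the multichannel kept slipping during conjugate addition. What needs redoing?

Redo row H, including the H12 control. The slipping tip almost certainly left that row short of conjugate. H12 had no azide and failed too, so the flat wells tell you nothing about those samples or about azide. Keep rows A to G if their standards and controls pass, unless they depend on a standard or blank in row H, or H12 was your only required positive control.

Use fresh wells with a standard curve, blank and positive control, since the stopped wells can't be rescued. First check channel eight by seating new tips firmly, drawing up buffer and watching for a low level or drips. If it still slips, inspect the cone and any O-ring, or use another pipette.

On the repeat, spread the samples over different rows and add a positive control spiked with azide at the samples' concentration. Azide does inhibit HRP, but it is usually harmless when samples are washed out before the conjugate goes in. If both controls work, the samples can be read normally. If only the spiked one drops, add washes before the conjugate, or desalt the samples if they have to share a step with it.

A quick look at the liquid levels across the plate after each addition will catch a missed row while you can still fill it.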